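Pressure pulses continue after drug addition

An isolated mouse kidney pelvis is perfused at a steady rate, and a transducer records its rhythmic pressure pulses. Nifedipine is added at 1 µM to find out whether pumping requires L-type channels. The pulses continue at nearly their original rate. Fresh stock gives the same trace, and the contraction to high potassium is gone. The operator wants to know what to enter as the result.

Enter "pulses persist in 1 µM nifedipine" and leave the mechanism open. The rig may be working perfectly, since this tissue responds very differently to different dihydropyridines. One possible cause, not yet directly tested, is Cav1.3, an L-type channel that needs more drug than Cav1.2. The potassium check cannot exclude it, because depolarised channels are more readily blocked.

To investigate, assign new preparations to nifedipine, nicardipine, isradipine, TTA-A2 or a solvent time control. Start each drug at 1 nM and multiply by ten until you reach 10 µM. Let each dose act for ten minutes, then measure pulse rate and height for five. Film the wall to catch contractions too weak to register.

Read the curves together. Inhibition by several dihydropyridines in the nanomolar range points to an L-type requirement. Do not simply switch to isradipine and accept a flat trace, since it also acts on T-type channels. An effect unique to it among the dihydropyridines could involve Cav1.3, T-type channels, or both. Sensitivity to TTA-A2 implicates T-type channels, but naming a subtype takes genetic experiments.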